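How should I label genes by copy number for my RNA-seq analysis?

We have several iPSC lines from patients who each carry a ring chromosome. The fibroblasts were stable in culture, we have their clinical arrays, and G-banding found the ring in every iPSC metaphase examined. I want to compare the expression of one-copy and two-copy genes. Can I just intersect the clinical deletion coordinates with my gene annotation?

Best answer: First measure copy number in each line at the passage you sequence. Sister chromatid exchange can leave rings dicentric or interlocked, so they break, rearrange or vanish, even when the fibroblasts were stable. A ring missing large segments still looks like a ring, and banding samples only dividing cells.

Take DNA and RNA from one early harvest, run a SNP copy-number array, and compare it with the donor's. Convert each segment's log2 ratio L to copies with C = 2 × 2^L, calibrating noise and compression on regions of known dosage. Assign one or two copies only where the value fits within noise. Exclude intermediate segments or model them continuously, and flag gains separately.

Check heterozygosity as well. Two copies with chromosome-wide homozygosity indicate that a duplicate of the normal homologue has replaced the ring, restoring even the deleted ends. Look for trisomy 12 or 17 too.

If banding and the matched array disagree, trust the array for bulk dosage. Your clinical coordinates are usable wherever it confirms them.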